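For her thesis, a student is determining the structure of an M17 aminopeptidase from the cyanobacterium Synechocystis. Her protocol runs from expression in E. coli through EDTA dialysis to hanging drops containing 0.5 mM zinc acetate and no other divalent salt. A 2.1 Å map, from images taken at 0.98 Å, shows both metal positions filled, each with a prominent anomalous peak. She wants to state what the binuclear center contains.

She should record fluorescence and collect from one crystal at 0.98 and 1.305 Å before committing to an element. Manganese picked up during expression can withstand her protocol at both positions, although its prevalence is uncertain.

The reasoning starts from peak height, H ≈ k × q × f″, where q is occupancy and k reflects map scale and atomic motion. With q unknown, a single height cannot reveal f″, so even a prominent peak could be manganese.

For two model-phased anomalous maps of one crystal at equal resolution, q cancels. Calibrating k against sulfur, while allowing for sulfur's own change in f″, leaves H(long)/H(short) ≈ f″(long)/f″(short).

Photons with wavelengths beyond 1.283 Å cannot eject zinc's innermost electrons, so its f″ goes from 2.5 to 0.5, a factor of 0.2. Manganese keeps absorbing out to 1.896 Å, so its f″ goes from 1.3 to 2.1, a factor of 1.6.

The elements from iron to copper increase similarly, which is why she also needs the emission spectrum, ideally after back-soaking. A 5.90 keV line identifies manganese, and an 8.64 keV line identifies zinc.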